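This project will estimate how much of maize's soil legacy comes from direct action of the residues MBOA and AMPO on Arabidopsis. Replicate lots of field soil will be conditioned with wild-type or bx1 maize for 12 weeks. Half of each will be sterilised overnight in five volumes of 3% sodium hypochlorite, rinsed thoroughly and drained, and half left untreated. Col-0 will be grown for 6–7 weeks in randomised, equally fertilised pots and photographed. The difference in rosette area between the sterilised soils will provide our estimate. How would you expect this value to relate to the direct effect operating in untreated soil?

The estimate requires sterilisation to remove microbes while leaving the residues intact. Hypochlorite is a strong oxidising and chlorinating agent, and an overnight soak supplies a vast excess over trace MBOA and AMPO, both of which have reactive, electron-rich rings. Soaking and rinsing will also leach MBOA and remove some sorbed AMPO. Although both soils are treated alike, only the wild-type soil has much residue to lose, so the contrast itself is erased. Its disappearance could then be wrongly credited to microbes. Adding measured field concentrations of the compounds to bx1 soil, sterilised by irradiation and untreated, would be more informative.

I expect a value near zero, which would understate any real direct effect and cannot serve as an estimate of it.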